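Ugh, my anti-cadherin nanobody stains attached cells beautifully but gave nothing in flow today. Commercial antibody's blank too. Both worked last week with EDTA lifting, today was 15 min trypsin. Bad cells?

Your cells are probably fine. Trypsin most likely cleaved the cadherin's extracellular domain, removing both epitopes. Cadherins are especially vulnerable once calcium is removed, as in trypsin-EDTA.

1. Go back to last week's lift, typically 2 to 5 mM EDTA in PBS for 10 to 15 minutes at 37 °C.
2. Wash and stain cold in buffer with about 1 mM calcium, which supports cadherin folding, and strain out clumps before running.
3. Run a trypsinized well alongside with a viability dye. Signal only after EDTA confirms the cause. If both are blank, check any shared detection reagent and the cytometer settings.

If EDTA lifts poorly, try brief, EDTA-free 0.01% trypsin with 1 mM calcium, which protects classical cadherins. Any leftover live cells should regain staining after replating overnight.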